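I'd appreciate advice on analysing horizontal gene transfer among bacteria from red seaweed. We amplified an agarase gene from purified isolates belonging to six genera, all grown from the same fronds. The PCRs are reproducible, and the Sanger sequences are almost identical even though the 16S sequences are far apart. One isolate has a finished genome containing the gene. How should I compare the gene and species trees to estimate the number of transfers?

First establish which isolates belong on the gene tree. Traces of one organism's DNA in the other cultures would also produce nearly identical sequences across genera, and each false host could add an imaginary transfer. Purification is no guarantee, since template at a thousandth to a millionth of carrier abundance can still amplify after five successive streaks.

Measure the agarase gene and a single-copy chromosomal gene by replicate qPCR on early stocks, using reference primers suited to each genus. Include your finished strain, a noncarrier and an extraction blank. Convert Cq values to copies with quantified standards, then divide agarase copies by reference copies.

Keep isolates at roughly one or higher, and exclude those near 0.001 or lower. For intermediate ratios, examine separate colonies for mixture or gene loss.

These figures may not transfer to every gene, so sequence a genome from each proposed host genus. Look for recognizable flanking DNA and depth comparable to or above the chromosome's, and check raw reads for missed plasmids. Reconcile the trees using only confirmed hosts. If just one remains, these data provide no evidence of transfer.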